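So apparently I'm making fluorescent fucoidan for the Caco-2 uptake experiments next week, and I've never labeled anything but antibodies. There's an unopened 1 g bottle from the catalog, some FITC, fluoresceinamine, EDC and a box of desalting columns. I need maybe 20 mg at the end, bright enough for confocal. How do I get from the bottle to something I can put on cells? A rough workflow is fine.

I'd couple fluoresceinamine to the fucoidan's uronic acids with EDC, since FITC under antibody conditions would mostly label contaminating protein. Uronic acid content varies, so check the certificate and try a 5 mg pilot this week.

First confirm what's in the bottle, since powder sold as fucoidan can be largely glucan or even mannitol, and you could end up imaging the wrong polymer. Independent fucose and sulfate data for your lot are enough. Otherwise, look for the FTIR sulfate band at 1210 to 1260 cm⁻¹ and send some for sugar and sulfur analysis, treating it as unverified meanwhile. Replace it if fucose or sulfate is missing.

For the full batch, dissolve 50 mg in 8 mL of 0.1 M MES at pH 5. Add 10 mg of fluoresceinamine in 2 mL of DMSO, then 25 mg of freshly dissolved EDC. Stir overnight at room temperature in the dark. Avoid acetate, citrate, phosphate and Tris, which interfere with coupling.

Bring the pH to about 8, add NaCl to 0.5 M and precipitate with four volumes of cold ethanol. Redissolve and repeat until the supernatant is colorless. Run it through your desalting columns, splitting it to suit their capacity, then freeze-dry. Finish in water so you aren't weighing salt. Dialysis at 3.5 kDa against 1 M NaCl and then water also works, but takes two or three days. Starting with 50 mg should leave you your 20 mg.

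Estimate labeling from absorbance near 490 nm at pH 9 against fluorescein, subtracting an unlabeled fucoidan blank. Around one dye per 100 to 200 sugars is usually enough. Free dye can masquerade as uptake, so spin some through a 3 kDa filter and check that the filtrate barely fluoresces. A pilot without EDC should also come out nearly nonfluorescent.

If labeling is weak, order DTAF, which reacts with hydroxyls in water. Try 10 mg per 50 mg of fucoidan in carbonate buffer at pH 9.5 to 10 overnight, with the same cleanup.

Filter-sterilize the stock and freeze aliquots in the dark. Start at 100 µg/mL on cells for 1 to 4 hours, alongside untreated, free dye and 4 °C controls. Use a membrane stain and z-stacks to separate surface binding from uptake, and remember that fluorescein dims in acidic endosomes, so live imaging can underestimate what got in.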